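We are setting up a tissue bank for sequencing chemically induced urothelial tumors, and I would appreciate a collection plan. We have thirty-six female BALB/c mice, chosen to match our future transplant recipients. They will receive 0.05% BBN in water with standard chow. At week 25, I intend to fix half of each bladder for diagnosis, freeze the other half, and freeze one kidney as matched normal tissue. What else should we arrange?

Build the bank around the renal pelves and ureters. In these females, expect upper tract carcinoma in almost nine of ten evaluable animals by 17–20 weeks, but bladder cancer in a fifth at most. Your plan would discard most tumors, and your "normal" kidney could contain one.

1. Decide which cancer you want. Keep these mice for upper tract tumors, or use C57BL/6 males, with matching recipients, for bladder tumors.

2. Schedule harvest near week 17. Waiting until week 25 risks losing many animals and their tissue. Track weight, drinking, hunching, and bloody urine from the first month, because invasion can begin by about two months.

3. Treat wasting or death as probable upper tract carcinoma until necropsy. Confirm invasion histologically and check that water intake held steady. If either check fails, seek other explanations. Kidney failure is a possible but unproven mechanism.

4. Take both kidneys, both ureters in full, and the bladder from every mouse, even those found dead. Section normal-looking pelves and ureters as well, and label the sides, since tumors are often unilateral.

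5. Obtain normal urothelium from untreated mice. The side opposite a tumor also carries mutations.

6. Use one recorded chow throughout. A purified, alanine-free diet can suppress upper tract cancer while bladder cancer still develops. Neither alanine nor gut bacteria has been established as the reason.

7. Catalog each site separately. Upper tract incidence is left-positive plus right-positive minus bilateral cases, all divided by mice examined. For bounds, add unexamined deaths to the denominator and count them first as negative, then as positive.

These expectations come from limited work at a single institution and may not hold at other doses or durations. Run a few mice from your supplier on your chow to verify site and timing before committing the rest.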